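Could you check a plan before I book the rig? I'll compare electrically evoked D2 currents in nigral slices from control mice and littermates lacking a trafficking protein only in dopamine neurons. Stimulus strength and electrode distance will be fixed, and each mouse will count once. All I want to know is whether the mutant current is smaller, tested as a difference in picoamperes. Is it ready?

Treating cells as independent replicates is the usual fault, and counting each mouse once avoids it. I did pause over your disabling one source while recording a sum, because an untouched source can make a severe loss look moderate. Your electrode will recruit norepinephrine axons, which also drive D2 receptors and may supply half of the mutant response. That misleads anyone who reads the remainder as surviving release from dopamine neurons.

But you are asking about an absolute difference. The spared axons add a similar current to both groups, so their contribution drops out when you subtract one mean from the other.

Go ahead as written, without suppressing them. Average three stable peaks per cell, work out each mouse's mean, and report the difference between genotypes in picoamperes, with its confidence interval.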